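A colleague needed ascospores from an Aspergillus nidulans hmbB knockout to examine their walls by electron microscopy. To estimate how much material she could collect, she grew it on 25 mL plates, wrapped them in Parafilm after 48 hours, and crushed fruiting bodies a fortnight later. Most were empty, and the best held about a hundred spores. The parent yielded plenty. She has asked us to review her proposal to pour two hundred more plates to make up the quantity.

Counts like hers come from whichever fruiting bodies the plate allows to develop. This knockout seems to need intermediate oxygen restriction, and both wrapped plates and unwrapped ones of ordinary depth leave its cleistothecia stunted. The parent fruits either way, so it gave her no warning. Changing the setup could raise yield per body several hundredfold, which makes it a better investment than scaling up.

She should pour 40–45 mL of complete medium per 9 cm dish, leave room for free colony edges, and incubate at 37 °C in darkness with the lids on but never wrapped. A few bodies of around 200 µm should form at the perimeter, and those are the ones to pick. She can expect roughly 10,000 spores apiece at four weeks and 100,000 at six. Essentially none will be alive by six weeks, which matters when interpreting her images. She should also check that the crushed material contains spores and not just reddish granules.

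The evidence is limited and oxygen's role is inferred, so she should first run a small batch beside wrapped and ordinary-depth unwrapped plates.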